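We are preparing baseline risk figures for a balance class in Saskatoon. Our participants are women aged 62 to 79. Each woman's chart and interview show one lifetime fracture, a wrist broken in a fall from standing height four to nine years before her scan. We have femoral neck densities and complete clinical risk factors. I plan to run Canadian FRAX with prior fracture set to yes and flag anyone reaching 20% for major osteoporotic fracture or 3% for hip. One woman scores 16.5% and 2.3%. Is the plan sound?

FRAX probabilities come from combining age, sex, clinical risk factors and femoral neck density, with allowance for the chance of dying before a fracture occurs. Fracture history enters as a single yes or no, so the calculator never learns which bones broke or how many.

For old fractures, that loss of detail matters in two circumstances. After two or more, the Canadian model's major fracture probability needs multiplying by 1.3 and its hip probability by 1.7. After a single clinical vertebral fracture, only the major fracture probability needs the 1.3. Each of your participants has had exactly one fracture, at the wrist, so neither circumstance applies. Your plan is sound as written.

1. Record one qualifying fracture for each woman. A diagnosed wrist fracture from a standing-height fall counts as low trauma, and the wrist is not among the excluded sites, which are the skull, neck, hands, ankles and feet.
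2. Record its date. All of these breaks are well over two years old, so no recency adjustment is called for.
3. Run the Canadian model with femoral neck density and the other risk factors, setting prior fracture to yes. That answer already accounts for this kind of history.
4. Report both probabilities exactly as calculated.
5. Apply your thresholds. The woman you mention stays at 16.5% and 2.3%, below both, and is not flagged. Inflating her figures would overstate her risk.

If you eventually collect ten years of follow-up on enough women, you can check how well the predictions fit. Estimate the cumulative incidence of each fracture outcome, treating death as a competing risk, and divide it by the mean predicted probability. A ratio near one indicates good agreement, although a small class will give a wide confidence interval. Your baseline figures can go out now without that check.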